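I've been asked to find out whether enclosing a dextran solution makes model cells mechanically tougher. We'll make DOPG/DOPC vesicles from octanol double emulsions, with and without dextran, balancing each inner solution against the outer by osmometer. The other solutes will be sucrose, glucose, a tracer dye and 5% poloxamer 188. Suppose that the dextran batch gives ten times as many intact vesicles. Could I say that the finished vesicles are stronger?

An osmotic difference between batches is the first objection I'd expect, but the osmometer answers it. What bothers me is that I'd be inferring an object's strength from its chance of surviving manufacture. If manufacture has a hazard of its own, anything that softens that hazard will look like reinforcement. A film forming in plenty of surfactant can face just such a hazard, possibly from flows driven by unequal surface tension.

Our solutions have no glycerol, and under that condition 5% poloxamer can burst vesicles while the octanol peels off. Dextran might alter that brief event without strengthening the finished vesicle at all. I don't know that it does, but a tenfold difference couldn't distinguish the two, and I might report toughness that isn't there. I can't assume rupture either, as some labs routinely get intact vesicles while others lose almost all, and no one has established why.

I'll begin with a small dextran-free batch, label the membranes, and count those still holding tracer. Few survivors, with free oil in a fluorescent bath, would send me to 0.1% w/v poloxamer outside and 0.02% inside, for both groups. If separation then stalls, I'll borrow one setup's fixes for salt-free solutions: confined flow at roughly 1 mm/s, more lipid or negative charge, and finally 2,000 × g for a minute. Once both groups give filled, cap-free vesicles, I'll apply the same mechanical stress to each and compare survival from that point.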